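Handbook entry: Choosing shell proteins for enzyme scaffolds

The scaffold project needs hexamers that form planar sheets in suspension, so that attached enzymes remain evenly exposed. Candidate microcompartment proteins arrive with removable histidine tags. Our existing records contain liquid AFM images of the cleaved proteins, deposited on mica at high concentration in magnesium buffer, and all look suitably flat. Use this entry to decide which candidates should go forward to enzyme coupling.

An AFM height map shows a sheet's shape as the support holds it. Direct adhesion can apparently flatten a curved sheet, so our existing images could pass unsuitable candidates.

1. Reimage every candidate with its tag and linker intact. The cationic tag probably acts as a flexible tether that permits bending.
2. Deposit 50–100 ng in MES at pH 6.5 without divalent cations, because partly charged histidines bind the negative mica. If nothing adsorbs, try pH 6.0 before magnesium.
3. Rescan for up to an hour, seeking islands with bare mica around them as a reference. Heights about a nanometer above the structural thickness suggest tethering.
4. Calculate arctan(rim rise / horizontal distance) for isolated patches in single frames, since patches remodel. Relief well below one protein thickness argues against stacking.
5. Favor candidates that stay flat while tethered, because they had room to bend. Retest curved ones with another linker before rejecting them.
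6. Confirm the finalists' shape in suspension, since evidence for this approach is limited and mica may still influence the result.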